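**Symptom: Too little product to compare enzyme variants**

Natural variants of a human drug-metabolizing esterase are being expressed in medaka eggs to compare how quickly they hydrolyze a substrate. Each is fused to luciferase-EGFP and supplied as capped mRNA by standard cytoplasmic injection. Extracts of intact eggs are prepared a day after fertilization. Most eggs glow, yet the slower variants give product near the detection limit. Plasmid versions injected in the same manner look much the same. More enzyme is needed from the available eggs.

**Likely cause:** The delivery method is designed for expression in the embryo, which takes up material poorly from yolk. An extract of the entire egg has no such requirement, and staying in the cytoplasm can sacrifice about 70% of the attainable activity.

The fix is to pair the ef1αA promoter with yolk injection, which yields around 3.5 times as much. Neither change is enough alone. In cytoplasm, ef1αA is about level with β-actin and mRNA, and those two gain little or nothing in yolk. Expression in the yolk syncytial layer is a possible but unproven explanation.

**Corrective steps:**

1. Clone each fusion behind ef1αA in a Ds plasmid.
2. Prepare 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA. Much less DNA lowers expression, and doubling it only kills more eggs. Keep the Ac mRNA, as the effect of leaving it out is unknown.
3. Settle one-cell eggs into wells in any orientation. **Place the tip within the yolk** and expel 2–4 nL.
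4. Inject about 25% extra, since roughly seven in ten survive instead of eight in ten.
5. Hold at 28°C and collect at one day, before activity declines. Nearly all survivors should fluoresce, chiefly in the yolk.
6. Homogenize positive eggs, yolk included, starting at 40 per 50 µL of buffer. Clear the extract and assay it beside an uninjected control.
7. Divide each variant's background-corrected esterase activity by luciferase activity from the same extract.

**Verification:** Support for the ranking is confined to one reporter and strain. Try your candidate constructs at both sites and judge them by extract activity, because the share of glowing eggs hides yield differences. If eggs are scarce, compare activity per positive egg × survival fraction × positive fraction. Retest with any other promoter or host species, and retain cytoplasmic delivery for germline or embryonic tissue work.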